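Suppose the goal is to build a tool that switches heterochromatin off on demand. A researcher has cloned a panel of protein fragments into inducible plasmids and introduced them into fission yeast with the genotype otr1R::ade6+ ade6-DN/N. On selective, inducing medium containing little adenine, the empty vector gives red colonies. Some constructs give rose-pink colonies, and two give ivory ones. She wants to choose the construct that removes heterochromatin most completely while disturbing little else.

Begin by putting the empty vector into clr4∆ cells that carry ade6-DN/N, growing them beside the constructs, and taking their shade as the target.

To see why, let P stand for a colony's pigment and P₀ for the pigment of cells with no H3K9 methylation. A construct that only removes heterochromatin moves P from the parental red toward P₀. It stops there, because nothing remains to be removed. Choosing the ivory colonies assumes that P₀ is about zero. That is roughly true with endogenous ade6-m210, where clr4∆ is at most faintly pink. With ade6-DN/N, however, P₀ is a definite pink.

It follows that P below P₀ signals an additional or different effect. Impaired chaperones or RNA polymerase II transcription can produce such pallor, and chaperone mutants do so while keeping subtelomeric heterochromatin. Misplaced heterochromatin can even whiten a colony by silencing the pigment gene ade5. The best candidates therefore have P close to P₀, and the remaining steps test them.

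1. Compare the controls on the actual inducing medium. These color relationships rest on limited work with mutants, and other labs' findings vary, so confirm that clr4∆ is pink and distinguishable from the parent.
2. Keep the constructs that match it, and restreak them next to both controls. If an ivory construct is of separate interest, measure its reporter RNA to learn whether silencing has failed.
3. Set aside constructs that cause marked slowness or heat sensitivity when adenine is plentiful. Avoid ranking by growth without adenine, where chaperone defects can outperform clr4∆.
4. Quantify tlh or cenH transcripts. Blocking RNAi alone also gives pink, but leaves these largely repressed.
5. Perform H3K9me2 ChIP at dg and tlh, with act1 as the reference. Accept a construct when both sites fall to the clr4∆ background. Testing only the reporter is insufficient, since RNAi defects also erase the mark there.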